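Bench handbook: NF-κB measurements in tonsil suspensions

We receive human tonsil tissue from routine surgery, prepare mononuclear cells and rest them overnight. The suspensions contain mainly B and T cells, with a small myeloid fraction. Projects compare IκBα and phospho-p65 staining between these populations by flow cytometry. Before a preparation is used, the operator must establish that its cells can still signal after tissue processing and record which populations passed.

Use PMA alone as the starting control for both lymphocyte lineages. In blood mononuclear cells, it activates NF-κB in essentially every T and B cell. That expectation rests on few donors and needs confirming in tonsil, so include a blood reference.

1. Prepare three tubes each of tonsil cells and overnight-rested blood cells. The reference helps separate a tissue difference from a technical failure.
2. Add vehicle, 50 nM PMA or 100 ng/mL ultrapure LPS. Ionomycin is customary for inducing cytokines, but protein kinase C can activate IκB kinase without it. LPS is included because blood monocytes respond strongly to it and show no robust PMA response under these conditions.
3. Hold the tubes in a 37°C water bath for 30 minutes. IκBα, p65 pS529 and p65 pS536 can all report activation at this point.
4. Add ten volumes of fixative and leave for 10 minutes at 37°C. Direct addition stops signaling at a defined time.
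5. Wash, permeabilize in methanol-based buffer on ice for 30 minutes, wash again, block and stain. This gives antibodies access to the intracellular targets.
6. Identify lineages with CD3, CD20 and HLA-DR, which tolerate the treatment. Validate any CD19 or CD14 clone first. In tonsil, HLA-DR-positive cells lacking CD3 and CD20 should not be assumed to be monocytes.
7. Overlay each lineage on its own vehicle control, because baselines differ. Look for lower IκBα together with higher phospho-p65. Establish shift sizes in a pilot, since a fully responding population may overlap vehicle.
8. Require whole-population T and B cell shifts in the blood PMA tube. Accepting a large unshifted T cell subset as normal without ionomycin could conceal bad reagent, a cool bath or faulty fixation.
9. Record each tonsil lineage separately. If blood passes and tonsil responds only partly, investigate both processing damage and real tissue differences before setting acceptance limits.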